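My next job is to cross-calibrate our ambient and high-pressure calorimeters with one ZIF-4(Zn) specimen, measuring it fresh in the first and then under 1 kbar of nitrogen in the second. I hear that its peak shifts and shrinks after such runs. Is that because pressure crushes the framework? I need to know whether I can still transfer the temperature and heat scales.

Most people would rescale one instrument to match the other, mistaking a changed specimen for calibration error. Exposure lastingly adds about 50 K and removes most of the signal. Dense polymorph from long runs explains some loss. For the remainder and the shift, I'd favour retained nitrogen without excluding damage. I'll compare ambient scans and diffraction before and afterward, separate the exposed data, fit only pressurized points and divide ΔS by the active fraction, a minimum if I miss inactive mass. For calibration, I'll use a nonporous standard instead.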